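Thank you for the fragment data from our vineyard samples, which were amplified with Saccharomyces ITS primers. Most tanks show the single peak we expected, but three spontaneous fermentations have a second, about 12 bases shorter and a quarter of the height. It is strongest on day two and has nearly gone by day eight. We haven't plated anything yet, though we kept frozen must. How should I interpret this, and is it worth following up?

My best bet is a second yeast that was overtaken as fermentation got going, which is common in spontaneous ferments. An artefact is unlikely to follow that time course in just three tanks. The candidates, likeliest first, are:

1. Another Saccharomyces, such as S. paradoxus, S. uvarum or a wild S. cerevisiae with an ITS length variant, provided the primers are truly genus-specific.
2. An early non-Saccharomyces yeast, such as Hanseniaspora, that is abundant enough to amplify despite primer mismatches.

Peak heights are only roughly proportional to abundance, so this yeast may have been outgrown without dying off.

It is worth a modest follow-up, especially if those tanks differed in aroma, volatile acidity or fermentation rate. Thaw one day-two aliquot per tank and plate tenfold dilutions on WL agar with about 100 mg/L chloramphenicol, and on lysine agar, where Saccharomyces grows poorly. After four or five days at 25 °C, screen 20 to 30 colonies per tank with the same PCR, covering every colony type. Sequence ITS and 26S D1/D2 from any that give the shorter peak.

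Freezing without glycerol reduces viability, so include undiluted must. If you can't recover the yeast, clone and sequence about 24 inserts from the day-two product, since direct Sanger reads will be mixed. Next vintage, freeze some must with 20% glycerol.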